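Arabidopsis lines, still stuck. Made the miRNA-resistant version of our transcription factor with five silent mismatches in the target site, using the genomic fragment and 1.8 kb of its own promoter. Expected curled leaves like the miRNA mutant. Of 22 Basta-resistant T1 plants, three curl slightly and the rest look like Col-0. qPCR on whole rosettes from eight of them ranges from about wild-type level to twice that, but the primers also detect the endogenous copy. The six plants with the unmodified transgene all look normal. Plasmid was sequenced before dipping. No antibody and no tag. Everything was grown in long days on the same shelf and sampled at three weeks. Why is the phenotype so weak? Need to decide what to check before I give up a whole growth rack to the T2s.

Most likely the transgene is weakly expressed, through position effects or a promoter missing distal elements. Strong expressers may also have died as seedlings, and the miRNA mutant may curl because several targets are derepressed.

1. Distinguish transgene from endogenous RNA by Sanger sequencing RT-PCR products across the mismatches, or by allele-specific qPCR.
2. Use apices and young leaves, since whole rosettes dilute local misexpression. Compare curled and normal T1s, unmodified controls and the miRNA mutant.
3. Check that your mismatches disrupt pairing at miRNA positions 10 and 11.

Low transgene RNA argues for a longer promoter, or an inducible one if T1 seedlings were arresting. Before rebuilding, check whether your mismatches created a splice acceptor (CAG or TAG), which could divert RNA into decay. It's a long shot, testable by RT-PCR across the flanking exons. Mutant-level RNA without curling points to other targets.

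Hold the rack and sow one tray of T2s from the three curlers plus controls, since homozygotes may curl more.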